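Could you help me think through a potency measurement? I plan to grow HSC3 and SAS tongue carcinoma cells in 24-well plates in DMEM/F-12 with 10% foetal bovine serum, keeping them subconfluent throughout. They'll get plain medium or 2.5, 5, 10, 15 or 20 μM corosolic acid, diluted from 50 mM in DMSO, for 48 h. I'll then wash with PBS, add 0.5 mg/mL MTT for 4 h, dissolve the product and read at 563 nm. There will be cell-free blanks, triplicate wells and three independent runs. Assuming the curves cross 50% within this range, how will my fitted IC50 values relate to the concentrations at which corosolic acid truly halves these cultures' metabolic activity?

Your fitted IC50 values should be close to the concentrations that truly halve each culture's metabolic activity at 48 h, within ordinary experimental and fitting error.

Your control is plain medium, so any effect of DMSO would be counted as an effect of the compound and make it look more potent. However, diluting 50 mM to 20 μM is a 2,500-fold dilution, giving only 0.04% DMSO at the highest dose and 0.02% at 10 μM. Carcinoma lines generally tolerate 0.1% well, and appreciable growth inhibition usually needs roughly 0.5 to 1% or more. The solvent is too dilute here to shift your curves meaningfully.

The rest of the design supports a direct reading. Subconfluent controls will not have their signal capped by crowding, washing removes the treatment medium before MTT is added, and the blanks remove background absorbance. Formazan absorbs strongly at 563 nm, and its formation is a measure of the metabolic activity you are asking about. With the curves crossing 50% inside your dose range, the estimates will be interpolated between measured points.

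Subtract the blanks, average the triplicates and express each dose as a percentage of that run's untreated control. Fit each run separately against log concentration, take the concentration at which the curve passes 50% of control, and report the geometric mean and spread of the three values for each cell line.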